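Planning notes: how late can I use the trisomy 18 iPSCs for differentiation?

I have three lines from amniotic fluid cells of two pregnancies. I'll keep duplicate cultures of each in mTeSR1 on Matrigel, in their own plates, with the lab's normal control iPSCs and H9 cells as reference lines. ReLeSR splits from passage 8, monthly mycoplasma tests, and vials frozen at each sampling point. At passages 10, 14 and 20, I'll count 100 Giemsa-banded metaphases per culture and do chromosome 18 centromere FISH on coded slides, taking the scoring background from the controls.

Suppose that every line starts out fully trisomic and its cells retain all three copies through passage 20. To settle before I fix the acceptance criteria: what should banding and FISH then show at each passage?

At passages 10, 14 and 20 alike, banding should show 47,XX,+18 or 47,XY,+18 in nearly every metaphase, and FISH should show three signals in most nuclei, roughly 90% or more. The reference lines should show 46 chromosomes and two signals.

Scores will fall short of 100% because spreads occasionally lose chromosomes, and FISH spots overlap or fail to hybridise. Three spots merge more often than two, so apparent signal loss may slightly exceed the control background. That minority should stay flat across passages and duplicates, with no reproducible 46-chromosome clone having two copies of 18. I'll allow for this scatter in the criteria and, on trisomy retention, accept cultures through passage 20.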